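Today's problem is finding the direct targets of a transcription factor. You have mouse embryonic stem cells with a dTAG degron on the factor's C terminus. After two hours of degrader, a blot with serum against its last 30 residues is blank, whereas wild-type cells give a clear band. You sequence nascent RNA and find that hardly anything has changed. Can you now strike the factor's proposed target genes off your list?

Before you interpret a single gene, blot untreated tagged cells and make sure you can see the fusion. Comparing wild-type cells with treated tagged cells changes two things, the tag and the drug, and the tag alone can erase your band.

Why would it? We hear "polyclonal" and imagine many epitopes, but a short peptide may yield very few. If they need the free carboxyl end, extending the chain destroys them, and unfolding it in SDS repairs nothing. We have little evidence on how often that happens, so you test each serum.

Load wild-type, untreated tagged and treated tagged lysates twice. Use the serum on one blot and an antibody to the other end of the factor on the second. Only an antibody that shows the larger fusion band in untreated cells can measure its loss. With that antibody, divide treated by untreated signal, normalised for loading and within the linear range, and subtract from one. If the answer is near zero, your flat RNA data come from cells that still contain the factor, and every target stays on the list.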